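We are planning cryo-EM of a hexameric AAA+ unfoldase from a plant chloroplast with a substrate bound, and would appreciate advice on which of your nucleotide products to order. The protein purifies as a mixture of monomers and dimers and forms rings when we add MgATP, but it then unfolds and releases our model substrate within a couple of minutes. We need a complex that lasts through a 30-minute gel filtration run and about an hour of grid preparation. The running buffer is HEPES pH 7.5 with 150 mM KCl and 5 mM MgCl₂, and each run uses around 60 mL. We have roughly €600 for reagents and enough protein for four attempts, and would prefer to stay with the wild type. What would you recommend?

I'd order 1 g of ADP and trap the complex with ADP and beryllium fluoride. This ATP mimic often holds wild-type AAA+ rings on their substrate without turnover, and is cheap enough for the running buffer. Four runs at 1 mM need only about 120 mg of ADP. Add sodium fluoride, a beryllium sulfate solution and, with the remaining budget, a small pack of ATPγS.

For the first attempt:

- Supplement your buffer with 1 mM ADP, 8 mM NaF and 1 mM BeSO₄. Make it fresh and filter it, as magnesium fluoride can precipitate.
- Incubate the protein in this with a two- to fivefold excess of substrate over hexamer for 20 minutes at room temperature.
- If the substrate needs turnover to engage, load it with 0.5 mM ATP for 20 to 30 seconds, then add the trapping mixture.
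- Run the column cold in the supplemented buffer and freeze grids promptly.

Beryllium is highly toxic and carcinogenic, so arrange handling and waste disposal before ordering.

The alternatives are:

- ADP with aluminium fluoride, using 1 mM AlCl₃ instead of BeSO₄, is the choice if beryllium is restricted.
- ATPγS has given many substrate-bound structures and is my fallback if fluoride trapping fails. It is slowly hydrolysed, so substrate may escape over 90 minutes, and four runs at 1 mM need about 130 mg, which could exhaust your budget. A 2.4 mL analytical column, or adding it at 2 mM just before freezing and skipping the column, makes it affordable.
- AMP-PNP would be my last choice, as it often supports substrate binding poorly.

Before committing a full preparation, compare conditions in 10 to 20 µL samples. Check rings and substrate retention at 10 and 90 minutes by mass photometry or a pull-down through the substrate, with ADP alone as a negative control. Scale up whichever still holds substrate at 90 minutes.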